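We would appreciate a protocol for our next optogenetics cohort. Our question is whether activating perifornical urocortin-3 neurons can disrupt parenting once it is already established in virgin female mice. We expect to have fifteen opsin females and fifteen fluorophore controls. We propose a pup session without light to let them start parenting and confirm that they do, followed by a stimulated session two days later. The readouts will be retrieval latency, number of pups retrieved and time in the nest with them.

Your order suits your question. An unlit first session is a mistake when the aim is to reveal suppression of retrieval in inexperienced virgins, because after that encounter they stay parental under stimulation. For that aim you would stimulate from the first meeting. You are asking about parenting that is already in place, however, so you need the unlit session to establish and document it.

1. Habituate both groups to the room and tether. Write down beforehand what will count as established parenting, such as retrieving every pup offered within the test.

2. Run the first session tethered, with the laser off. Place two pups aged one to four days opposite the home-cage nest. Remove them five minutes after first contact, or immediately if either is bitten.

3. Apply your criterion equally to both groups, and report how many females meet it.

4. Two days later, repeat the test with light in both groups. At snout contact, give 20 ms blue pulses at 20 Hz for 2 seconds, with 5 mW at the fibre tip.

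5. Score all three outcomes blind to group, entering a censored latency for any female that does not retrieve. Test the group-by-session interaction, so that improvement with practice is accounted for by the controls.

6. Verify expression, fibre position and activation of the cells, since these will matter if behaviour is unchanged.

Expect retrieval latency to hold up under stimulation. That resistance may not extend to how long the females spend parenting, so analyse nest time separately and give intervals for each effect. Preserved retrieval would mean that this stimulation does not disrupt it once established. It would not show that the neurons have no influence in naive females.

Go ahead with the laser-off session first, and state your conclusion as one about females that were already parenting.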